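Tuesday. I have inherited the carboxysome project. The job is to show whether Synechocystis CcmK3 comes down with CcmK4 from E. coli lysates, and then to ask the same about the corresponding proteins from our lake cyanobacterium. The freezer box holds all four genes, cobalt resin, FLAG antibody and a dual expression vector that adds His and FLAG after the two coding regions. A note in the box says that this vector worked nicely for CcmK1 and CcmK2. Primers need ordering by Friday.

That vector would tag both C-termini, and its success with CcmK1 and CcmK2 does not carry over. CcmK4 with a C-terminal tag seems to get clipped, and same-end tagging dims the CcmK3 signal. I could easily mistake a poor construct for poor association.

So my Synechocystis primers must put His at the N-terminus of CcmK4, with FLAG at the C-terminus of CcmK3. I also need a culture making both His-tagged and FLAG-tagged CcmK4, so that I know how bright good mixing is. I expect the CcmK3 band to be distinct but dimmer than that.

Can I copy this layout for the lake strain? It rests on qualitative blots with no established mechanism, so I had better not. I will order primers for both ends of both genes, check each protein alone for extra bands, and keep even the insoluble ones in case the partner rescues them. Then I will co-express all four combinations beside that strain's own bait-with-bait control. I will look for bait before believing any empty lane, and keep the construct with the best intact bait recovery and FLAG signal.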